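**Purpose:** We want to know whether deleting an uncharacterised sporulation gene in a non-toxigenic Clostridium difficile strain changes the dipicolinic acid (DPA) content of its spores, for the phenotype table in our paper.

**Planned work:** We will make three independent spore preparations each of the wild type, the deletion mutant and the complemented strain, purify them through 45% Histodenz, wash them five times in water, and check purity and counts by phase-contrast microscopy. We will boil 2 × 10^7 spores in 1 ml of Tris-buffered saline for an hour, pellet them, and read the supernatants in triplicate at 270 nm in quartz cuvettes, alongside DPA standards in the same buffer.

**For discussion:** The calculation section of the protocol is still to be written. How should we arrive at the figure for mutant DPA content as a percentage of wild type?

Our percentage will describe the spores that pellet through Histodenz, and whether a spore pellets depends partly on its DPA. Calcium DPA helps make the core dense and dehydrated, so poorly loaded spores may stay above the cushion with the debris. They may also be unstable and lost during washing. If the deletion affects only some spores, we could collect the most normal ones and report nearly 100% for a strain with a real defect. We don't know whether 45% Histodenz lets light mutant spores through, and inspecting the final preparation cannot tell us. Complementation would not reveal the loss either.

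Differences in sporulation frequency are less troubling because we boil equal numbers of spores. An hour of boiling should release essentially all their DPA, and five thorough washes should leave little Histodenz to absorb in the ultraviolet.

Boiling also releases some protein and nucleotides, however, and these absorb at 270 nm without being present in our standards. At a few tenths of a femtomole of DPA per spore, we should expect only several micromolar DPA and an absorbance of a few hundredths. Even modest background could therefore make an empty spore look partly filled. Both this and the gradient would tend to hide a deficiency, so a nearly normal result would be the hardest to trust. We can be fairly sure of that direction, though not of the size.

What, then, is the right blank? Buffer contains nothing shed by the spores, and a sporulation mutant need not shed the same material as the wild type. Each preparation therefore needs its own. We should split it into equal aliquots, boil one, hold the other at 37°C for the same hour, and pellet both. We subtract the unboiled reading from the boiled one, convert the difference with the slope of the standards, and multiply by extract volume over spore count.

That still leaves anything else released by heat, so we should measure both supernatants and the standards by terbium fluorescence, which is much more selective for DPA. If the methods disagree, the boiled minus unboiled terbium value goes in the table.

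We then divide DPA per spore by the wild-type mean, multiply by 100, and report the mean and spread of the three preparations for each strain. Counting spores before and after the gradient will show whether light mutant spores were lost, in which case we should label the figure as applying only to those that pelleted.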